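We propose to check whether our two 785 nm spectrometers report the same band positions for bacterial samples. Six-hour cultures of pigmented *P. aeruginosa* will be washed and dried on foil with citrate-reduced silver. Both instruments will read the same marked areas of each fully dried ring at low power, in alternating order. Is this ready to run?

The preparation caught my eye, because cells dried after rinsing can let out compounds that the rinse never touched. Pyocyanin probably escapes in this way, and can dominate at six hours even in a strain where it scarcely shows from blue-green, day-old broth. That misleads anyone who assumes that the bands are purines, or compares cultures of different ages.

You are doing neither. Pigment may well dominate, but both instruments will see the same deposit, and a band's position can be compared without knowing its source. I would run this as written, pairing the readings from each area and reporting the differences in position for the strongest bands.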